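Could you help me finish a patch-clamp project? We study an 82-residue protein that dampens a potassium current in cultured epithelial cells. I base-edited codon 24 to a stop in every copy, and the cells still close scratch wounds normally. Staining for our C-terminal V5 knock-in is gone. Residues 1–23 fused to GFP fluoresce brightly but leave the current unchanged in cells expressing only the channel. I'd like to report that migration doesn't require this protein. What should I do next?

Make a line that produces none of the protein, and compare your edited cells with it. Your edit leaves 23 residues that V5 staining cannot reveal. They may still inhibit the channel, even though they fail when attached to GFP, which is about ten times their size. Fluorescence shows only that the fusion accumulates. Precedent is sparse, but even small tags can silence such peptides, so changing tags won't settle it.

1. Check for downstream in-frame starts and overlapping genes. Then install a codon 2 stop and eliminate restarts, or delete the coding region while sparing its neighbors.
2. Record current density in parental, codon 24 and null cells, alongside mock-edited controls. Fuse nothing to the short peptide.
3. Compute (null − mutant)/(null − wild type). Around zero, inhibition is lost, and around one or above, it persists.
4. Repeat the scratch assay with the null. If it alone migrates poorly, attempt rescue with untagged residues 1–23. If it migrates normally, your claim holds for these conditions.

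Meanwhile, report that truncation caused no detectable defect and that the requirement remains unresolved.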